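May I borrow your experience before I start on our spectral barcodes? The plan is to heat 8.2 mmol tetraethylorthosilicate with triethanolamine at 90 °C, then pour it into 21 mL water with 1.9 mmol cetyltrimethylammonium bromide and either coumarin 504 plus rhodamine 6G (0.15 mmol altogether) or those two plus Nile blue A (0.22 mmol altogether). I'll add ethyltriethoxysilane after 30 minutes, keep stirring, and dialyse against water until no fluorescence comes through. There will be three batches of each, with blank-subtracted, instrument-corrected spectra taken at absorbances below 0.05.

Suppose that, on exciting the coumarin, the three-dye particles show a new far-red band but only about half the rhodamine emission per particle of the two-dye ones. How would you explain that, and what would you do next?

The surfactant templates the silica and gathers the dyes into the growing particles. You have about 0.2 mmol of dye for 0.5 g of silica, so even if only a tenth stays in, neighbours are roughly 4 nm apart, within Förster transfer range. Coumarin emission overlaps rhodamine absorption, and rhodamine emission overlaps Nile blue absorption, which sets up a cascade.

Could the rhodamine light simply be reabsorbed in the cuvette? At absorbances below 0.05, that would cost a few percent, nowhere near half. So I would read this as rhodamine passing energy to Nile blue, which emits the far-red band. The transfer efficiency would be roughly 50% if rhodamine loading and excitation are similar in both sets.

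Next I would record an excitation spectrum at the far-red emission, expecting coumarin and rhodamine peaks, and measure the rhodamine lifetime, which should shorten and would give an efficiency independent of how many rhodamines are emitting. Then I would vary the Nile blue content to build distinguishable band ratios, since this coupled signature is a usable barcode.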